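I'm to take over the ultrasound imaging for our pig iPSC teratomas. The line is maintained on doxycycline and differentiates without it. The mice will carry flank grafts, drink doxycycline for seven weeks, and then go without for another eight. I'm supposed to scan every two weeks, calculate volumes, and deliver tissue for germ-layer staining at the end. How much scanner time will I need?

Fortnightly scans could miss the important part. Grafts from dependent pig cells can start regressing about three days off doxycycline, seven weeks of induction notwithstanding, and be half as wide within a week. That's anecdote from just one line, so I can't assume ours will follow, but waiting eight weeks would gamble the histology.

I'll keep the induction, take a baseline scan at withdrawal, and book the scanner daily from then on. Stable or growing grafts can stay. Any that shrink, I'll collect within about a week of the last dose.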